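How can a culture appear less productive than it is? When cells from pheochromocytoma, an adrenal tumour, are planted in a drop of gel, some crawl out and build their miniature tissues elsewhere in the dish. Anyone photographing only the gel overlooks them.

A crab's hormone store can also be underestimated. One molting hormone is concentrated in small regions of an organ that becomes fragile around the molt. Leave those behind during dissection, and the hormone seems to have been released. In each case, the biology under study helps decide what gets sampled.

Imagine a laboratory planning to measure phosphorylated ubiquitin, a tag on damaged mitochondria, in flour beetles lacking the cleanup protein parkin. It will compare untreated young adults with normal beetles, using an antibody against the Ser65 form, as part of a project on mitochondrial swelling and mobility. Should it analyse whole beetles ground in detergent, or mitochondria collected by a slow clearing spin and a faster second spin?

A centrifuge selects by size and density, which damage can change. Its pellet could be as incomplete as the gel or the torn organ, making the mutants look nearly normal.

Fruit flies give grounds for that suspicion. In untreated parkin-null flies, the tag must be measured in whole-animal detergent lysate, because crude enrichment largely misses it. The swollen, disrupted mitochondria carrying it probably separate differently from healthy ones.

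For beetles, this remains a possibility to test. Start with whole animals, bead-beaten in cold RIPA detergent buffer with protease and phosphatase inhibitors before any centrifugation. If fractions are still wanted, blot total lysate beside every pellet and supernatant from both genotypes, including the usual waste. Adopt enrichment only if it preserves the difference seen in the total.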